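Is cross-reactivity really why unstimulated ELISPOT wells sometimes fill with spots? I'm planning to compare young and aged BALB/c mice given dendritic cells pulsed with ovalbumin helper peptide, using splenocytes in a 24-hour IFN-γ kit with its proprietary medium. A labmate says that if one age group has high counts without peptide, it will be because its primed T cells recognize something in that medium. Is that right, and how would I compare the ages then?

That explanation is possible, but it has not been shown. Another possibility is that the kit medium sustains cells already activated in the mouse, in which case a plainer medium would hide real activity.

What is known is that splenocytes from some mice immunized this way give high no-peptide counts in one kit's medium, yet have very low background and good peptide recall in serum-free RPMI. Differently immunized mice can be clean in that same kit medium. High counts in only your aged or only your young mice would therefore not prove an age difference in activation in vivo.

You can make the comparison without settling the mechanism.

1. Make up RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and normal amounts of sodium pyruvate and penicillin-streptomycin. Leave out serum.
2. Do your 24-hour kit assay at 400,000 splenocytes per well. Use the immunizing peptide at 20 µg/mL, plus wells with an irrelevant peptide, no peptide and a positive control. Bank frozen cells from every spleen.
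3. List the no-peptide counts for individual mice. If they are low throughout, stay with the kit medium.
4. If any are high, put cells from those mice and from clean mice into both media, with and without peptide. Just subtracting could make one age look less responsive, if the same cells secrete under both conditions.
5. When both media give high background, look into handling and in vivo activation. When neither does, question the freezing or your first plate. When RPMI loses the peptide response too, examine viability and the positive controls.

When background falls only in RPMI and recall is retained, compare young and aged mice entirely in RPMI. In your paper, call the background medium-dependent and base the age comparison on peptide recall.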